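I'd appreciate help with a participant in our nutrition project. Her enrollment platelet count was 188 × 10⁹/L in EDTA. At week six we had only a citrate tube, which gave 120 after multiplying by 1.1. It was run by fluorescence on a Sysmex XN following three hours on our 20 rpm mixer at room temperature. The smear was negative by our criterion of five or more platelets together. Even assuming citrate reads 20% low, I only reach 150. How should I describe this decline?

Hold off on calling it a decline, because the mixer could explain most of it. Citrate left standing for three hours loses around 15% of its count, and continuous rotation roughly doubles that through clumping. Fluorescence does not restore the missing platelets, and your smear rule overlooks aggregates of two to four.

1. Use a loss of about 30%, without repeating the dilution correction: 120 / (1 − 0.30) is approximately 170.
2. Remember that fresh citrate can itself run about a tenth below EDTA. Your estimate is therefore probably normal and compatible with no change from 188.
3. Record 120 as measured, with the handling details and a clearly approximate estimate. Support for this factor is limited, and it can be well off for one person.
4. Check it by redrawing in EDTA and counting promptly. Compare that result with enrollment.

Stay with EDTA for later visits, as mixing scarcely alters its count. Switching to magnesium sulfate would help only if the tubes stood still, since three hours of rotation causes a comparable loss there.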